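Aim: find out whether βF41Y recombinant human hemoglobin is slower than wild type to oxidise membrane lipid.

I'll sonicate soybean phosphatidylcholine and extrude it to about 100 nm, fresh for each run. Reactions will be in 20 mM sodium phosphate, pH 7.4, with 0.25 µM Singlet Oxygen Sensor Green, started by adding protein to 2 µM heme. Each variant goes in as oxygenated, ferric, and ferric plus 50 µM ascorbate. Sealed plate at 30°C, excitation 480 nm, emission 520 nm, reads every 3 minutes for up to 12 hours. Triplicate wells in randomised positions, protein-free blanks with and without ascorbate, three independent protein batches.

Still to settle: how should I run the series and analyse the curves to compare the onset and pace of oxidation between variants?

Your signal is several steps from the lipid. Heme turns hydroperoxides into radicals, some peroxyl radicals combine to release singlet oxygen, and a small fraction of that reaches the dye. Most is lost to water, so fluorescence could trail the first oxidation. However, singlet oxygen lasts only microseconds and the dye product accumulates, so any delay mainly reflects a detection threshold shared by both variants. It is unlikely to reverse their order.

Could the additions divert the signal? Roughly, 50 µM ascorbate removes under a tenth of the singlet oxygen, while 2 µM heme absorbs only a few percent of the light at your wavelengths. One extra tyrosine is a negligible sink. Long delays with ascorbate should therefore reflect real antioxidant chemistry.

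The dye can also brighten under illumination or react with oxidised heme. Your blanks cover the former, and lipid-free protein wells would check the latter, which is probably small without added peroxide.

Go ahead, running both variants in all three conditions on each plate, with one liposome preparation, verified heme oxidation states, matched start times and fixed gain. Subtract the matching blanks. Take pace as the steepest slope over a fixed sliding window, and onset as where that tangent meets the baseline. Treat curves that never rise as lags exceeding 12 hours, and avoid interpreting plateaus, which may reflect dye or oxygen exhaustion. Compare mutant to wild-type ratios within runs, using protein batch as the replicate. A consistently longer lag or shallower slope supports slower oxidation in that condition.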